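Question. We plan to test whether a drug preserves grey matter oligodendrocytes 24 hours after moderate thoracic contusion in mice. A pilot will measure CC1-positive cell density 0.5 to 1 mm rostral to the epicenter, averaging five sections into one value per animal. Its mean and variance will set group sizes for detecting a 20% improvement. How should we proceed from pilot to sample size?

Model answer. Treating sections as independent replicates is not a danger here, since each mouse contributes one value. However, the calculation assumes that one label still picks out one cell type in disturbed tissue. Specificity is established by a limited survey, and populations outside that survey may carry the label too. The brown fat gene-deletion line Ucp1-CreERT2, for example, also acts in a few cells of the brain's choroid plexus, which checks of likely organs overlook.

Here the gap in the survey is acute injury, and the additional cells are neurons. Including them would inflate the pilot mean and give the variance of a mixture. A drug that merely changed neuronal labelling could seem to change oligodendrocyte survival, and more mice would only make that error more precise.

Cell identity must therefore be settled before group size. Grey matter neurons near a contusion can be CC1-positive by 24 hours, while sham grey matter and injured white matter still stain dependably. Add SOX10 and NeuN to the pilot. The neuronal fraction is unknown, so estimate it from CC1 and NeuN overlap in injured and sham mice. Because injury can weaken NeuN, define oligodendrocytes by CC1 plus nuclear SOX10. Calculate sample size from the per-animal density of those cells, and keep that definition for the drug experiment.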